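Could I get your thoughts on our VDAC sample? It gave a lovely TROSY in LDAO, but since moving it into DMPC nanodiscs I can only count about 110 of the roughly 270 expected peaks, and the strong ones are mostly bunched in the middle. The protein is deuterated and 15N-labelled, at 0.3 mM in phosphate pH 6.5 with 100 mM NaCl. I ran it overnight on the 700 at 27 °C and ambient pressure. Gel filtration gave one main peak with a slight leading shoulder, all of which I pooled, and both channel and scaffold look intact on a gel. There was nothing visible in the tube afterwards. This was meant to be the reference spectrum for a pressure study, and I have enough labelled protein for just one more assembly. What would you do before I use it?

I'd rerun the existing sample at 40 to 45 °C. At 27 °C, DMPC discs tumble slowly, so barrel signals vanish while flexible loops survive in the middle.

1. Warm in 5 °C steps, checking stability with short TROSYs, then run overnight. If dispersed peaks return above 9 ppm, the assembly is probably fine.

2. If they don't, suspect oversized discs or multiple channels per disc, given that shoulder. Repeat gel filtration and measure only the centre and trailing side. TRACT on the downfield amides will help check tumbling.

3. If uniform, warm discs still give only central peaks, suspect misfolding. Check that your remaining LDAO stock still gives its good spectrum.

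Should you need to reassemble, rehearse with unlabelled protein. Try the smaller MSP1D1ΔH5 at roughly 40 to 50 DMPC per scaffold, with about four discs per channel to favour single occupancy, and remove empties by affinity. Use MSP1D1 if incorporation is poor.

Choose the lipid with your pressure range in mind, since gelation can broaden signals. Pure DMPC's transition rises about 20 °C per kbar, reaching 45 °C near 1 kbar, but VDAC may delay gelation by disordering nearby lipids. Before switching lipid, remove any empties from your existing sample and look for a sigmoidal drop in acyl-chain proton intensity with pressure. If it comes too early for your study, spend the last assembly on POPC, which should stay fluid to nearly 2 kbar at that temperature.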